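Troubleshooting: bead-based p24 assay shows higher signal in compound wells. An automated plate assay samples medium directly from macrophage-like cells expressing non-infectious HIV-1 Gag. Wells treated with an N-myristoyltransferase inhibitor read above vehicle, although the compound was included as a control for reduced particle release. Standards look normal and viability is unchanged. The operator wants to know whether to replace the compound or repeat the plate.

Likely cause: The compound may be working. Like an ELISA, a bead immunoassay on unfractionated medium detects soluble antigen as well as particles. Blocking myristoylation prevents assembly, but Gag apparently still escapes in soluble form. Total p24 can climb to around three times vehicle while particle release collapses, so repeating the plate will not settle the matter.

Action: Repeat the treatment in enough volume to fractionate. Clear the medium at 3,000 g for 10 minutes and retain an aliquot for the bead assay. Centrifuge the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets for Gag, and blot the cell lysates.

Interpretation: Divide each treated value by matched vehicle. Increased total antigen with decreased pelleted Gag and stable cellular Gag indicates an assembly block. Relabel the plate output "total supernatant p24". If the pellet persists, check drug activity with a clickable myristate analog.

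Limits: The magnitude comes from one engineered line and may differ on your platform. Other assembly inhibitors need not raise the signal.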